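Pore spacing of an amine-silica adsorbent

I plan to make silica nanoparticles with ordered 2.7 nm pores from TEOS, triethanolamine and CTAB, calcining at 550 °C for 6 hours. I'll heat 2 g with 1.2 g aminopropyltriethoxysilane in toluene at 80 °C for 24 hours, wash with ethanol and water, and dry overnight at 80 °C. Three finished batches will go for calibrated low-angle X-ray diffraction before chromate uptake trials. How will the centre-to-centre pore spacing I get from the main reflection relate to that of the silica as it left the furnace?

The position of the main reflection is set by the repeat distance of the silica framework, so it would move appreciably only if that framework shrank, swelled or collapsed. Could grafting do that? Calcination at 550 °C has already condensed the walls and produced the main contraction. Damaging them takes conditions such as prolonged exposure to hot or strongly alkaline water. Toluene at 80 °C does not dissolve silica, and although aminopropyl groups are basic, ordinary washing and drying give too little contact with water to dismantle the structure.

The silane attaches to the existing walls, narrowing the openings below 2.7 nm without moving their centres. Expect a weaker reflection, because organic material in the pores reduces the electron-density contrast with the walls. For hexagonal packing, calculate the centre-to-centre distance as 2d₁₀₀/√3, which equals the pore diameter plus the wall thickness.

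Your three batches should give essentially the same pore spacing as the freshly calcined silica, to within roughly 0.1 nm.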